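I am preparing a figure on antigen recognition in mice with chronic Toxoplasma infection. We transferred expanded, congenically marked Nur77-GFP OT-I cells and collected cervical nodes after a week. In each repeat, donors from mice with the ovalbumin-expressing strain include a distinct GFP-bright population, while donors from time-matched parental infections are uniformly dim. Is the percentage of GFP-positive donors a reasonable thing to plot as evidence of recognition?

Your parental controls stay dim while the ovalbumin group contains bright cells, so yes, plot it. The reporter becomes a problem when expanded cells show the same GFP in both infections, which can hide a real response. Yours separates them reproducibly under the conditions you are using.

Gate on the congenic marker, place the GFP threshold using parental-group donors, and show one percentage per mouse. Compare the infections with experiment as a block, and report the increase as antigen-dependent TCR signalling in donor cells recovered from those nodes.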